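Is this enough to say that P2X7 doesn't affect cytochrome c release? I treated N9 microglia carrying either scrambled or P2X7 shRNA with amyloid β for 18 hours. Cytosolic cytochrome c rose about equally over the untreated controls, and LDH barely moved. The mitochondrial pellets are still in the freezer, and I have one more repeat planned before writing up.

Not yet. Your scrambled cells may release more but ship the excess out in microvesicles, whose loading seems to depend on P2X7. That can happen without LDH leakage.

Blot those pellets, normalize cytochrome c to an unchanged marker such as VDAC, and compare each line's percentage loss: 100 × (1 − treated/untreated).

The export evidence is thin, so save the medium from your repeat. Spin out cells at 800 × g, collect vesicles at 10,000 × g, and see whether the extra cytochrome c in vesicles and cytosol explains what the mitochondria lost.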